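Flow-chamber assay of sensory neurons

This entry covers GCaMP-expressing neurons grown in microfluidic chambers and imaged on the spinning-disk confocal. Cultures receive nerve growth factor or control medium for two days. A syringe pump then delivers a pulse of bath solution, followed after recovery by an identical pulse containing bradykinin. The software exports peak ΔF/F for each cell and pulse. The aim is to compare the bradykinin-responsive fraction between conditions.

1. Pool bath-pulse values from control cultures and fix a limit, L, above their noise but below obvious bradykinin responses. Do this before comparing conditions, so the treatment cannot redefine noise. Keep imaging settings constant, and stop if noise and responses overlap substantially.

2. Calculate the bath-pulse mean + 3 SD from all cells in each chamber, because noise varies locally.

3. Score bradykinin against that value or L, whichever is smaller. This is the essential step. Flow exerts shear, and pretreated neurons may respond to it. Even a small reactive minority can drive an unrestricted threshold above real bradykinin signals, making sensitized cultures look unresponsive.

4. Record separately the fraction exceeding L during the bath pulse. A threshold built from those same responses would conceal this mechanical sensitivity.

5. Compare bath-negative cells too, noting that they are a selected subset, and include a receptor antagonist. The limit cannot tell shear responses from receptor activation.

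6. Vary L and inspect chambers that reach it. The rule is not established for this rig, and technical noise can produce false positives.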